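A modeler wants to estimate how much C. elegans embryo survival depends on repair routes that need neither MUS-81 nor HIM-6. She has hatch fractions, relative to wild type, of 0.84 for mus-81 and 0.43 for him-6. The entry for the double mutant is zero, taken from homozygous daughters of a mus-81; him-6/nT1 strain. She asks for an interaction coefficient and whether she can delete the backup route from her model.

Begin with how an egg enters the table. A balanced hermaphrodite produces a homozygous daughter, and that daughter lays the eggs being scored. The hatch fraction therefore describes a genotype obtained through a particular stock.

If the mutations act independently, their survival probabilities multiply, giving 0.84 × 0.43, or about 0.36. Let w be the interaction coefficient and b represent any effect of stock history. Then observed viability is V = 0.36 × w × b. This is only bookkeeping, but it shows that a zero cannot be assigned to w without testing b. Extra eggs all share the same b.

For this genotype, the route matters. Expect no viable progeny through nT1 and roughly 15–20% through hT2, although the mothers carry neither balancer. The same holds for slx-1; him-6. Obtain the model's input as follows.

1. Outcross the mutations at least four times, build mus-81/hT2; him-6 with GFP-marked hT2, and freeze it promptly, since him-6 destabilizes the genome.
2. Pick non-green L4 hermaphrodites from green mothers. Use only this generation, because later ones fluctuate.
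3. Calculate V as eggs hatched divided by eggs laid, and normalize to wild type as for the singles.
4. Try to maintain the double without a balancer for several generations, and genotype survivors. A continuing line rules against complete lethality.
5. Repeat with a second allele to make a background suppressor less likely.
6. If these checks support the hT2 value, provisionally take b as 1 and calculate w = V/0.36. A V of 0.15–0.20 gives w of about one half.

That would mean a synthetic reduction with substantial survival remaining, so the zero does not justify deleting the backup route. Report both values with their balancers. Direct comparisons are scarce, the cause is unknown, background differences are not fully excluded, and hT2 need not always be neutral. If the rebuilt stock also gives zero, complete lethality becomes much more credible.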